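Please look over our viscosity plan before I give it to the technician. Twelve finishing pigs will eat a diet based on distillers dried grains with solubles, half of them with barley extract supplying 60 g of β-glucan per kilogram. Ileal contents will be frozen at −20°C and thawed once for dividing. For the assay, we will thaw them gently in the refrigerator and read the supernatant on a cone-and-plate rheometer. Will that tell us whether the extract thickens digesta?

As written, it will show little or no difference, and that would not justify calling the extract ineffective. In twice-thawed pig ileal digesta, the large difference emerges when the supernatants are heated. On your basal diet, it can approach a hundredfold.

Give your technician these instructions:

1. Separate the supernatant at 12,000 × g for 10 minutes.
2. Record its viscosity at 129 s⁻¹ with the plate at 20°C.
3. Place it in a closed tube at 80°C for 10 minutes, doing this for all twelve pigs.
4. Let it return to 20°C and repeat the measurement.

Use the heated controls as the baseline for the heated extract group, because unsupplemented samples also thicken about twofold.

Neither reading is proven to reflect the gut. If you want to claim that, split a few fresh samples from each group, read them both ways before and after storage, and see which stored value, if either, matches the fresh, unheated one.

Add the heating step now, and publish both measurements for each diet.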